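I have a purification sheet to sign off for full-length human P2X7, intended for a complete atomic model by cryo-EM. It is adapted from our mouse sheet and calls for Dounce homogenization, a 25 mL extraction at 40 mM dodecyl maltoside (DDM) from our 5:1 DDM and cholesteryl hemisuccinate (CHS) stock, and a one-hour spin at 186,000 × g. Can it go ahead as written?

The protein has changed while the settings have stayed put. Even near relatives can perform best under different conditions, so inherited defaults may hide what the new one can do. Some phage RNA polymerases get dismissed this way, being screened in the standard enzyme's alkaline buffer when they favour slightly acidic conditions.

My inherited default is tucked inside that stock bottle, which gives only about 8 mM CHS. That's enough for mouse, but in practice the human receptor needs roughly double, for reasons nobody has pinned down. We would reconstruct the extracellular and membrane regions, find little cytoplasmic density, and perhaps decide that the cap and ballast can't be modelled.

I'll amend the sheet to 40 mM DDM with 17 mM CHS before signing. For 25 mL, we need a fresh stock containing 510 mg DDM and about 259 mg CHS Tris salt, sonicated until fully dissolved. Only the extraction changes. I'll also ask for 3D classification of the first dataset, to see how many particles have their cytoplasmic domains resolved.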